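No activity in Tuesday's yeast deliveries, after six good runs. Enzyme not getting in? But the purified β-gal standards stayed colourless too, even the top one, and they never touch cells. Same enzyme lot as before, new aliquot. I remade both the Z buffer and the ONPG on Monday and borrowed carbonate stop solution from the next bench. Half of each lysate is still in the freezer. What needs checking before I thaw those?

The assay failed, so delivery may have been fine. Suspect Monday's solutions first, then the new aliquot. Using purified enzyme, swap one component at a time:

- Try fresh ONPG at 4 mg/mL, checking that the bottle wasn't IPTG or another lookalike.
- Try proven Z buffer. Yours should be pH 7.0, with 1 mM magnesium and about 40 to 50 mM β-mercaptoethanol.
- Compare Tuesday's enzyme aliquot with another.
- Check that the stop is 1 M sodium carbonate. It's the least likely culprit, since the top standard should turn yellow before stopping.

Once a full standard curve works, thaw the lysates on ice and test a small portion. If Tuesday's aliquot was dead and also supplied the deliveries, you'll need to repeat them.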